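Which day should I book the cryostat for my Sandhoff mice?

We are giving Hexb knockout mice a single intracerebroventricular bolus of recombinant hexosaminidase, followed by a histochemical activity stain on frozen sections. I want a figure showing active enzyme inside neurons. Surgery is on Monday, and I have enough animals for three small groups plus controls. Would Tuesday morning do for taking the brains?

Most people would harvest on Tuesday, since cerebrospinal fluid turns over quickly and cultured cells take up lysosomal enzymes within hours. Neither fact tells you how long neurons inside a brain need to accumulate a stainable amount. With β-galactosidase given by this route, first-day activity sits mostly around vessels, and hippocampal neurons take about 48 hours to show it. Tuesday could make a successful injection look like a failure.

Take your groups on Wednesday, Thursday and Friday, at 48, 72 and 96 hours. Treat this as a pilot, because that timing has limited support and comes from a different enzyme. Include wild-type sections for the normal neuronal pattern and untreated knockouts for background, and give vessels and neuronal layers separate scores.

If you worry about fading, find your enzyme's intracellular half-life H and calculate the surviving fraction as 2^(−t/H), where t is the wait. A long-lived enzyme loses little over a few days. Should you see stained vessels beside blank neurons, try a later harvest before raising the dose.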